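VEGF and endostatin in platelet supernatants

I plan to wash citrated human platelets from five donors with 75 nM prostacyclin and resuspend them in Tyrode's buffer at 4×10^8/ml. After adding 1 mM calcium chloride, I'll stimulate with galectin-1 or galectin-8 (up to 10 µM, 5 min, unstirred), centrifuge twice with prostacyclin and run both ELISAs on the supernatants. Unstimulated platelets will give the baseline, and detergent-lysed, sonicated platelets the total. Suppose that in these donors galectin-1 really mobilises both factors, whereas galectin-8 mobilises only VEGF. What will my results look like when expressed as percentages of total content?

At 4×10^8/ml, platelets contain roughly a few hundred pg/ml of VEGF and a few ng/ml of endostatin. Releasing a few tenths of either should be measurable by sensitive ELISAs, provided supernatants are not diluted as heavily as plasma, although baselines may approach the detection limit.

The main question is whether five unstirred minutes could miss slow release and create false selectivity. Alpha-granule secretion generally takes tens of seconds to a couple of minutes, and stirring matters chiefly for aggregation. Galectin at 10 µM supplies about 15 million molecules per platelet, comfortably exceeding likely binding sites, and reaches them within seconds. Endostatin would have to emerge many times more slowly than VEGF, and only with galectin-8, to be missed. The timing may trim the percentages, but it is unlikely to alter the pattern.

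Residual prostacyclin could suppress activation, but it is diluted on resuspension and decays within minutes at physiological pH and temperature, so an ordinary rest period suffices. The prostacyclin added afterwards cannot recall released protein.

The results should therefore mirror the supposed biology. Galectin-1 will raise both VEGF and endostatin above baseline in a concentration-dependent way, whereas galectin-8 will raise VEGF and leave endostatin near the unstimulated value. As rough illustrations, baselines might be 5–15% of total and stimulated release 30–60%, though the exact values cannot be predicted. Dividing each factor by the same donor's lysate total removes differences in content while preserving that selectivity.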